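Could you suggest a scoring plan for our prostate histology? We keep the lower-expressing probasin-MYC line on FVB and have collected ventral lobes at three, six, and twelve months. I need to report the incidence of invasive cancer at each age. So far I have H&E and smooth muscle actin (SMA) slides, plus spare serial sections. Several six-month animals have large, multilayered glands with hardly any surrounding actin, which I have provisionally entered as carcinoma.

Change those entries to "suspected invasion" and stain the spare sections for keratin 5 or p63. Cribriform prostatic intraepithelial neoplasia (PIN) often sheds nearly all its muscle while keeping basal cells, so SMA alone inflates incidence. Frequent carcinoma at six months would also be surprising, since this line reaches microinvasion at around twelve.

With benign glands as your positive control, examine each actin-poor border for flat basal cells. A gland with luminal bridges, some basal cells, and no stromal extension is cribriform PIN. Small buds passing into stroma through SMA gaps are apparent microinvasion, and you should record their basal status. Unequivocal carcinoma requires infiltration of stroma or fat plus complete basal cell loss, confirmed at a second level.

Inspect cribriform edges even when the nuclei look mild, because the buds emerging there are less atypical than PIN.

No error rates are established for these criteria, so read a pilot batch with and without the basal stain and settle your rules first. Then report microinvasion and unequivocal carcinoma separately for each age.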